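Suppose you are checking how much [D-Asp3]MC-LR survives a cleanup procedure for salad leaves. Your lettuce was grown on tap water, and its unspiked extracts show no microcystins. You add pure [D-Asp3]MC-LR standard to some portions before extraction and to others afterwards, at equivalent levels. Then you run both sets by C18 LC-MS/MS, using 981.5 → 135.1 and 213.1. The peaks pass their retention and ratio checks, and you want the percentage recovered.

Ordinarily we integrate 135.1, whose weakness is that it also counts coeluting isomers lacking an Adda backbone methyl. Those can accompany abundant MC-LR and inflate a small [D-Asp3]MC-LR result, in which case we quantify on 539.3 and qualify on 375.2. But your lettuce contained no microcystins, and you added only the pure analyte, so those isomers have no source here. Stay with 135.1. Divide the area for portions spiked before extraction by the area for those spiked afterwards, multiply by 100, and you have your recovery.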